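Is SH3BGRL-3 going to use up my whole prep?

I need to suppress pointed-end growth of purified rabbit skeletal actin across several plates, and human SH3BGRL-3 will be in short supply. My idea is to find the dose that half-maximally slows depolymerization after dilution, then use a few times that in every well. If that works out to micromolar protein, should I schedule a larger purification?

Measure growth before you purify more. Against skeletal muscle actin, SH3BGRL-3 needs around two orders of magnitude less protein to inhibit pointed-end elongation than to slow depolymerization. Micromolar doses also start new filaments, which would work against you.

Make seeds with 0.8 µM filamentous actin plus 8 nM capping protein to shut the barbed ends. Preincubate with SH3BGRL-3 so that the final doses are zero, 1%, 10% and 100% of your depolymerization midpoint. Give a separate well 0.2 µM tropomodulin-3, a standard pointed-end capper. Start growth with 2 µM monomers (8% pyrene-labeled) in polymerization buffer and compare initial fluorescence slopes.

If tropomodulin-3 fails too, inspect your barbed-end capping. If only SH3BGRL-3 fails, or it speeds things up, look for new filaments under a microscope.

If the small doses work well, titrate both proteins in both assays, beginning at low nanomolar for growth, and normalize to wells without either. Quote both midpoints by assay, since neither directly measures binding. Then budget your protein from the growth curve.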